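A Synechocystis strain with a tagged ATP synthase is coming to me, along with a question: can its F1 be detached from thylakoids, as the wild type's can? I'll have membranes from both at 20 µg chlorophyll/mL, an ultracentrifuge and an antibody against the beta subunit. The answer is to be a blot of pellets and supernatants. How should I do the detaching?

EDTA is customary, but treatments that loosen one peripheral complex rarely spare the rest. Here the phycobilisome antennae will come off too. In a dim-light NADPH assay, that would mask much of the gain from uncoupling, and I'd need to replace them before interpreting rates.

For that to mislead me, however, my readout must depend on captured light. The blot reports where the beta subunit is, however many antennae have left with it.

So I'll use the ordinary treatment: 10 mM EDTA for an hour at 4 °C, six 30-second sonications on ice, and an hour at 150,000 × g. Then I'll blot equivalent shares of pellet and supernatant from each strain, without reconstitution.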